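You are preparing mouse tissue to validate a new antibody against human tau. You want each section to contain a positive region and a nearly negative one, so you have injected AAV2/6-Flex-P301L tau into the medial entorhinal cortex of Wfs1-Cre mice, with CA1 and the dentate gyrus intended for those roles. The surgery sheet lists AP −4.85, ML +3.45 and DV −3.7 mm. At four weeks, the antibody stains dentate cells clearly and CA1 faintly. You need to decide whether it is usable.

Most people would first dilute the antibody or regenotype the mice, since Wfs1 neurons are expected to project to CA1. Look at injection depth before doing either, because the driver alone does not confine tau to CA1. At your AP and ML coordinates, DV −3.7 mm gives dentate spread with weaker CA1 labeling, whereas DV −3.3 mm gives CA1-selective spread. The antibody and Cre may both be working.

Stain adjacent sections with an established human tau antibody. Have someone who has not seen the hippocampal staining map each injection's center and ventral extent. If placement is ventral and both antibodies label the dentate, that region cannot serve as your negative.

For new tissue, inject 700 nl at about 3 × 10^11 genome copies per ml at DV −3.3 mm and wait four weeks. Include uninjected mice as true negatives. Evidence for the depth effect is limited, so first try both depths with a Cre-dependent reporter, co-stain for Wfs1 and reelin, and see whether axons end in CA1 stratum lacunosum or the dentate molecular layer.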